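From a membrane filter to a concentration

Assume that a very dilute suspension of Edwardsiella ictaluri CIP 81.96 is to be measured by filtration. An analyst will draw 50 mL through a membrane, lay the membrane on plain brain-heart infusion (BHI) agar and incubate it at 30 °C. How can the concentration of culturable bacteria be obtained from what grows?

A volume V at concentration C deposits about CV culturable units. If a fraction f of them appear as distinguishable colonies, the expected count is N = fCV. The usual estimate, N/V, therefore equals fC. It runs low when cells fail to grow or colonies merge, and one plate cannot reveal f.

When spotted directly on plain BHI agar, CIP 81.96 forms patches, so N cannot even be read. Bovine liver catalase at 100 U/mL restores countable colonies there. Growth on a membrane might differ, but the same patchiness would defeat this measurement.

Equal volumes of one suspension share C and V, so the ratio of their counts on two media estimates the ratio of their f values. This gives the procedure.

1. Cool one agar batch to 45–50 °C and add filter-sterilized catalase to half at 100 U/mL.
2. Filter matching portions of one dilution series, and place the membranes on equally dried plates of each kind.
3. Read them after overnight incubation and at 48 hours.

If separate colonies are equal in number, retain plain agar. If catalase separates them better or yields more, calculate N/V from the catalase plates, multiplying by any dilution factor.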